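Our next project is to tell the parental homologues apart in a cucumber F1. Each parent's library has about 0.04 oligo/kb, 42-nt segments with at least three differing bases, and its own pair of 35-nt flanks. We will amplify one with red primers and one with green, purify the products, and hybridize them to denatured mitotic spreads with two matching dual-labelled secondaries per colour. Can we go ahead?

Look again at how many different molecules each probe contains. Amplification supplies a complementary copy of everything you designed, handles included. Where the target captures original and copy alike, labelling only the handles you drew leaves an equal number unused.

Each of your libraries will thus put four kinds of flank on its homologue, and you have catered for two. Both colours will be limited to an average of three dyes per strand instead of five. Regions with few parental differences already have the fewest oligos, and may become too dim to assign to either parent.

You need four secondaries per colour, eight altogether. For each library, take both flanks minus the 2 nt bordering the genomic segment, and order those sequences and their reverse complements with that library's dye at both ends. The complete set paints more brightly even though its members can anneal in solution. Make a 10 µM premix for each colour, and use about 1 µL of each premix and each probe in 18–20 µL. Denature them together and hybridize overnight at 37°C.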